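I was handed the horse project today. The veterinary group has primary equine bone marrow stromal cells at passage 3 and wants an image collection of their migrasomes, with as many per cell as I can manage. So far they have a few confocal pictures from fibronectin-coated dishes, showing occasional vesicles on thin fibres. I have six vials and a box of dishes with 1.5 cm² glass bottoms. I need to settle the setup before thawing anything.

I should try poly-L-lysine first, with fibronectin beside it as the reference. My instinct was to get the cells crawling, but human marrow stromal cells also leave migrasomes when a margin pulls inward and the cell goes nowhere. For them, poly-L-lysine tends to beat fibronectin, laminins and collagen IV on yield, probably by gripping fibres more tightly. Support for that is narrow even in human cells, and horse cells may differ. Still, I would never find out by adjusting fibronectin alone.

First I'll apply each coating at 5 µg/cm². A 1.5 cm² surface needs 7.5 µg, so I'll use 0.25 mL at 30 µg/mL.

Next I'll plate the cells in low-glucose DMEM with 10% fetal calf serum, staying within passages 3–5. They need enough room for me to tell whose fibres are whose. I'll fix with paraformaldehyde after about 24 hours, since waiting gives migrasomes time to come loose. Fluorescent wheat germ agglutinin will show the membranes, and I'll check some dishes for TSPAN4, provided the antibody works in horse.

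At the microscope I must frame the whole outline, because hunting for a trailing tail would make me miss stationary producers. I'll search fibre shafts, forks and ends for both little triangles and mature round bodies, keeping free ones in their own column.

I want three independent experiments. For each coating in each, over 150 cells will give me the share with fibres and the share with migrasomes, and over 50 will give me counts per cell. The higher median wins if the order is the same all three times.

I'll also tell the group that any follow-up on migration trails or natural matrix belongs on fibronectin or laminin-411.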